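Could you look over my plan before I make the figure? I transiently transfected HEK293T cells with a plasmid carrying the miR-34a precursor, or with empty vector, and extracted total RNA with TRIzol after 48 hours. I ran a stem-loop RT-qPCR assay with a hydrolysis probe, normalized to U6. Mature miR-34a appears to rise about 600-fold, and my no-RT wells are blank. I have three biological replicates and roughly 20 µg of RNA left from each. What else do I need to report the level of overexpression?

Remeasure after DNase digestion before you report that number. Plasmid survives TRIzol extraction, and your assay can detect DNA encoding the precursor, even with a probe. Most of that signal needs reverse transcription, probably because the enzyme also copies DNA, so your blank wells cannot exclude it.

1. For every sample, including empty vector, mix 5 µg RNA, 4 units of RNase-free DNase I, 2 µL of 10× buffer, 40 units of RNase inhibitor and water to 20 µL. Prepare a matching mock tube without DNase.
2. Incubate both at 37°C for one hour.
3. Add EDTA to 5 mM as a precaution against RNA hydrolysis, heat at 75°C for 10 minutes, and chill on ice.
4. Remeasure the concentration and dilute to 2 ng/µL.
5. Reverse transcribe 5 µL in a 15 µL reaction, then run qPCR for miR-34a and U6.
6. Calculate ΔCt = Ct(miR-34a) − Ct(U6) for each tube. The fold inflation is approximately 2^(ΔCt treated − ΔCt mock), so a three-cycle difference would mean an eightfold overestimate. A value near one, within replicate error, suggests that DNA contributed little.
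7. Take RNA-free plasmid through the whole procedure with and without DNase. Signal without the enzyme confirms susceptibility, and its loss with the enzyme confirms digestion.
8. Calculate overexpression against empty vector from the treated tubes.

The effect varies widely and has been documented for only a few assays, so let your own pairs tell you its size.

Also titrate around 10–20 ng of input and work where ΔCt is constant, since more RNA can lower apparent expression against U6. If target and reference share a reverse transcription, mix their primers fresh and confirm agreement with separate reactions. Finally, target the dominant 3′ variant, but do not call the result variant-specific, because close variants are cross-detected.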